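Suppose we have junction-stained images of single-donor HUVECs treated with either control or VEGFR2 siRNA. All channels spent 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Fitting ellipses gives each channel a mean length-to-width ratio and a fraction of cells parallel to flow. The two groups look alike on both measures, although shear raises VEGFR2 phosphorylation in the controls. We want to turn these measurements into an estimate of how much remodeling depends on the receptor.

Each measurement reflects both siRNA and medium, so for either outcome define D(m) = control mean − knockdown mean in medium m. Our images estimate only D(EBM-2), which is expected to be near zero despite receptor phosphorylation. D(M199) is expected to be positive, with or without growth supplements. One therefore cannot stand in for the other. Run both media at identical serum, shear and donor, and estimate the interaction I = D(M199) − D(EBM-2) from replicate channels. Include Tie-2 knockdown, whose D should be positive in both. Because the evidence is sparse, measure I and its confidence interval yourself.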